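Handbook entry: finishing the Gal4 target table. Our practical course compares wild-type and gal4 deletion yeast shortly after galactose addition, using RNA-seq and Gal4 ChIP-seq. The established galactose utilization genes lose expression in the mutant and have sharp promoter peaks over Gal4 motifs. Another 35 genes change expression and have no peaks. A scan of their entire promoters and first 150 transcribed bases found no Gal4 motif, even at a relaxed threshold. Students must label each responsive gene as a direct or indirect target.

1. Look at the motif results before interpreting absent peaks. ChIP can overlook occupied sites, which matters when a dependent gene has a proximal motif but no peak. Such a gene would remain a candidate direct target. Here, none of the 35 has a motif, so there is no recognizable promoter site for ChIP to have overlooked.

2. Confirm that the search covered the right ground. Sites can sit just downstream of the transcription start, and strict thresholds can drop weaker matches. This scan already allowed for both.

3. Label the 35 genes likely indirect. They lack both binding signal and a recognition site, so the ordinary reading is appropriate. A secondary response to the failure to use galactose is plausible.

4. Label the responsive genes with promoter peaks over motifs likely direct. Their expression, binding and motif evidence agree.

5. Submit the table with the scan settings recorded, so that readers can see the basis of each call. No extra binding experiment is needed, because these promoters offer no candidate motif to footprint or mutate.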